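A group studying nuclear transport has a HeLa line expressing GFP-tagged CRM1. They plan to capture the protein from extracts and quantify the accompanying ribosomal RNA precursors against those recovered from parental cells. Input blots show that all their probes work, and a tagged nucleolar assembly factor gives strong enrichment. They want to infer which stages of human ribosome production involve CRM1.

Start with N particles bound to CRM1 at lysis. A fraction c of the bait is captured, and a fraction s of its complexes survives handling. With background B, recovery is approximately R = B + Ncs.

Parental cells estimate B, and a western estimates c. Neither measures s, so R = B could mean either no association or no survival. The assembly factor cannot settle this, because s depends on the interaction. Established cargoes can: N is positive for pre-40S and pre-60S, so their absence indicates failed recovery.

It follows that the buffer must be chosen by cargo recovery. With yeast Crm1, Tris/acetate/magnesium/Triton can lose everything, nucleolar 35S included, despite suiting assembly factors. Yeast 35S, 27S and 20S are recovered without extra Ran in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40 Alternative.

That qualitative yeast evidence needs checking in HeLa. Split one extract between the complete formulations, adding protease and RNase inhibitors. Bind for two hours at 4°C, wash four times in the matching buffer, and compare cargo enrichment at similar bait recovery. Interpret earlier precursors only where the cargoes survive.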